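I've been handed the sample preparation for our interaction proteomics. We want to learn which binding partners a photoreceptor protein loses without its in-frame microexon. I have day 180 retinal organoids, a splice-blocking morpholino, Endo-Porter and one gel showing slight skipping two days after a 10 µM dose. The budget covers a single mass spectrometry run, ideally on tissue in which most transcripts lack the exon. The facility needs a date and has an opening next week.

I should dose weekly at 10 µM and book the run for after week four. Next week's lysate would probably contain mostly the normal isoform, and unchanged binding partners would tell me nothing.

My monolayer instinct is to harvest before the effect wears off, but in mature organoids it can still be growing a month later. One dose might get me to a third skipped. I need a majority, which weekly dosing may deliver, and the protein will lag behind the RNA.

Could I hurry it with 50 µM? That is within the range where I'd expect toxicity, and I could end up profiling injured cells.

I'll set aside organoids for weekly RT-PCR, including a single-dose arm and same-age control oligo groups, and track 100 × skipped / (skipped + full-length). My expected percentages have little evidence behind them, so these samples decide the final date. If skipping is short and climbing, I'll postpone.

I also need a blot for total protein and an all-isoform knockdown, since having less bait could mimic losing a partner.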